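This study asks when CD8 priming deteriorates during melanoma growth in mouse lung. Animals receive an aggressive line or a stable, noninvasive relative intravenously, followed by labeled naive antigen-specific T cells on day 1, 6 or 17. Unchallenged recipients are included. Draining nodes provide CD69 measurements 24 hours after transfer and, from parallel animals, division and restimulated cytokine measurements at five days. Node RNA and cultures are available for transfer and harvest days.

The primary analysis will concern day 6 recipients with tumor-free nodes. Day 1 will serve only as a positive control, because injection-related cell death probably inflates its response. Contrasting it solely with day 17 would confound invasion with time since injection.

Groups will count as tumor-free only if nodes are negative at both transfer and harvest. Negativity requires no culture outgrowth and a housekeeping-normalized tumor transcript below the threshold set from unchallenged nodes. Spiked samples will establish sensitivity.

Using mice as replicates, we will estimate differences in donor CD69 and IFNγ frequencies against both controls, with confidence intervals, separately for each line. Baseline CD69 with low IFNγ will suggest ignorance. Preserved CD69 and division with low IFNγ will indicate incomplete differentiation, provided IL-4, IL-5, IL-9, IL-10 and IL-17 reveal no alternative program.

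We expect small established nodules to supply adequate antigen but generate few effectors. Finding this with the stable line would show that neither invasion nor progressive growth is required. Because published findings are inconsistent, we will test this expectation and report any departure from it.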